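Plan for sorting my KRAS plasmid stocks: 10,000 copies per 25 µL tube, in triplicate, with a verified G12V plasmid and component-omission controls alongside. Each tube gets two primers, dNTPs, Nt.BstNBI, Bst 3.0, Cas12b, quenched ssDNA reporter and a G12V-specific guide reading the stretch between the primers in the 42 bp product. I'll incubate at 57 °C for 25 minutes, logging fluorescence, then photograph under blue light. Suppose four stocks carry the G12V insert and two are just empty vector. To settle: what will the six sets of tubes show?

The four G12V sets should show rising fluorescence and glow under blue light, like the verified plasmid. Both empty-vector sets should stay near baseline, as should controls missing an essential component.

Nicking and extension should amplify 10,000 copies ample for Cas12b detection within 25 minutes. Could background amplification light up the negatives? Nt.BstNBI with Bst readily makes nonspecific DNA, but reporter cleavage requires Cas12b to find a match to its guide. That sequence lies between the primers, so primer dimers lack it, and random products are very unlikely to recreate it. Empty vector supplies no KRAS target. I'll assign the four glowing triplicates as G12V.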